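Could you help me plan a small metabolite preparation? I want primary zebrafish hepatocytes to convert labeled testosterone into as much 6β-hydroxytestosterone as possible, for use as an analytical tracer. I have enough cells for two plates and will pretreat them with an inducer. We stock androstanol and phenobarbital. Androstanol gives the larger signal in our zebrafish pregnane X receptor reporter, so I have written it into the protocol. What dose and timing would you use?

Compare both inducers in hepatocytes before committing your cells. The reporter roughly predicts effective concentrations but can misrank maximal activity, possibly because hepatocytes metabolize steroids, although that is untested. On your first plate, titrate androstanol around 20 μM and phenobarbital up to 3 mM for 48 hours, including vehicle and viability controls. Measure testosterone 6β-hydroxylation and use the best treatment on the second plate. Evidence is limited, but expect millimolar phenobarbital to give roughly twice the activity of androstanol, even though fish lack the constitutive androstane receptor through which it acts in mammals.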